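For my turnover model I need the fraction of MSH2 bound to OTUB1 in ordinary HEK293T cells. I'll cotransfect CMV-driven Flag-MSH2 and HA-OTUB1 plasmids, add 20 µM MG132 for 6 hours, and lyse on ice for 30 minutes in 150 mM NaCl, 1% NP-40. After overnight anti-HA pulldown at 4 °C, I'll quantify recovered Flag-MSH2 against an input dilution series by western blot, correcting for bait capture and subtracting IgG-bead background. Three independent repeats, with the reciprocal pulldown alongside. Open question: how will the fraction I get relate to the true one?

The bound fraction depends on the concentrations of the partners, so could my expression system create the association I measure? CMV-driven plasmids can raise levels roughly tenfold or more. Unless native binding is already near saturation, extra OTUB1 will drive more MSH2 into complex, even through contacts too weak to matter normally. Excess MSH2 will also outstrip its partners MSH6 and MSH3, and MG132 will preserve ubiquitinated forms that a deubiquitinase may bind.

In the other direction, complexes will dissociate during dilution, overnight incubation and washing. Correcting for bait capture doesn't recover that loss, and there is no reason for the errors to cancel. IgG subtraction, repeats and the reciprocal pulldown leave both in place.

Endogenous pulldowns without MG132, with and without in-cell crosslinking and with an OTUB1 knockout control, would give a more relevant range for the model.

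My fraction will describe recovery from overexpressing, proteasome-inhibited cells. It will probably overstate the native fraction, but it isn't a dependable upper bound and can't be used as the model's value.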